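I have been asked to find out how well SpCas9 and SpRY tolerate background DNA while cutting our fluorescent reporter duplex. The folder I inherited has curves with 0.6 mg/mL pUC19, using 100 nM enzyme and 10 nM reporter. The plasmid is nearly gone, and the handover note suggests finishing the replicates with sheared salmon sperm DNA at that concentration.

I can't count those as replicates, because sheared genomic DNA can inhibit much more per microgram. SpRY could stay at baseline, while wild-type could keep a similar fast rate yet cut only about a fifth of the reporter. I'll give each DNA its own series at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, sampling from seconds to two hours. I'll fit amplitude alongside rate, since scaling to the endpoint would conceal the lost product. Then I'll compare the enzymes at a dose where both measurably cut.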